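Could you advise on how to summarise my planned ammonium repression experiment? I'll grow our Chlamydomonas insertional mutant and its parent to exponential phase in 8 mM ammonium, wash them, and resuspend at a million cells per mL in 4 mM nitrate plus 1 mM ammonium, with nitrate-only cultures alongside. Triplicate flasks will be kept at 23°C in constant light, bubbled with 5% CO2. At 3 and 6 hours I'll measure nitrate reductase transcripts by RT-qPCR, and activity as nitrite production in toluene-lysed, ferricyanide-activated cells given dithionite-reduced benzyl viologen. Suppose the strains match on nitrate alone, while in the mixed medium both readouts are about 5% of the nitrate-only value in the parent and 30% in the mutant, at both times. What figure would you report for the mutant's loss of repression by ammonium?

Ammonium represses nitrate reductase transcription, and the enzyme can also be reversibly inactivated. Ferricyanide reactivates that inactive pool, and reduced benzyl viologen supplies electrons directly in the permeabilised cells, so your assay essentially reports how much functional enzyme is present. It is therefore a good partner for the transcript measurement, and their agreement says that the difference in expression carries through to the enzyme.

The one thing I'd check before putting a number on it is whether 1 mM ammonium lasts, because a strain that exhausted it sooner would look derepressed. As a rough estimate, a cell contains a few picograms of nitrogen, so a million cells per mL need about 0.2–0.4 mM to double. Six hours at 23°C allows about one doubling at most, which leaves most of the ammonium in the flask. Exhaustion would also make expression climb between 3 and 6 hours, whereas your values are steady. That concern doesn't change the reading.

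Since the strains match on nitrate alone, the normalised values can be compared directly. The parent is repressed to 5%, which is 20-fold, and the mutant to 30%, which is about 3.3-fold. Their ratio is six.

I would report that repression by ammonium is about sixfold weaker in the mutant, with the underlying values alongside: "In 4 mM nitrate plus 1 mM ammonium, the mutant retained 30% of its nitrate-only transcript level and activity, compared with 5% in the parent." You could equally say that repression falls from 95% to 70%, a drop of 25 percentage points, but I'd lead with the fold change because it suits expression data. Calculate it separately for each readout and time, with confidence intervals from the log-transformed flask values, and describe the phenotype as a partial loss of ammonium repression.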